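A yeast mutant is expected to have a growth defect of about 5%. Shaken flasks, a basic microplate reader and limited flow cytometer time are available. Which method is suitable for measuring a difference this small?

I would use a competition assay, growing mutant and wild type together in shaken flasks and measuring their ratio by flow cytometry. Both strains experience identical conditions, and the difference accumulates: a 5% growth rate defect takes the mutant from 50% to about 33% of the population in 20 wild-type generations.

Compete the mutant and its parent separately against the same reference strain carrying an integrated, constitutively expressed fluorescent protein. The parent competition corrects for the cost of the marker. Precondition the strains in the test medium, mix them 1:1, and run four to six replicates, ideally including independent mutant isolates, since a secondary mutation could cause a defect this size.

Dilute 1:100 daily for three or four days, giving about 6.6 generations per transfer, and sample at the start and at each transfer. This measures fitness across the whole growth cycle. If you want exponential growth rate specifically, dilute often enough to stay below about OD 0.5.

Count around 20,000 single cells per sample, setting gates with pure cultures. To save cytometer time, fix samples and run them in one session, after checking that the fluorescence survives fixation and storage. Plot the natural log of the mutant to reference ratio against generations and subtract the parent's slope. A 5% growth rate defect gives about -0.035 per generation.

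If cytometer time falls through, use a drug resistance marker and replica plate several hundred colonies from the first and last samples. The plate reader is the better choice if the strains might cross-feed, but well and day effects can rival 5%, so use a dozen or more randomized wells per strain on at least three days. In unshaken wells, start near OD600 0.01 in 200 µL and check for an even lawn, since sparse cells form microcolonies that make replicates disagree.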